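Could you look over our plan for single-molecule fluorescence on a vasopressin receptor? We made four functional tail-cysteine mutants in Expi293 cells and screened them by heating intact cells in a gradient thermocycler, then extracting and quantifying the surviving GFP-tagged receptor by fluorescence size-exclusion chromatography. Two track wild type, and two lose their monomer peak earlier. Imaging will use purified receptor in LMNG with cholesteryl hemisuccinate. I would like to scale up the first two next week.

Your receptors were still in membranes when heated, although the readout used detergent. That can conceal the cost of losing palmitate and penalize mutants that would purify well. Whether your receptor behaves this way needs testing.

First, purify all four and wild type into imaging buffer with equal ligand and sterol. Next, heat near 40–42 °C, ice timed aliquots, and scale up whichever mutant keeps the greatest share of its initial background-subtracted activity. Finally, locate the palmitate directly by tandem mass spectrometry, omitting reduction and alkylation and seeking 238.23 Da added to cysteine.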